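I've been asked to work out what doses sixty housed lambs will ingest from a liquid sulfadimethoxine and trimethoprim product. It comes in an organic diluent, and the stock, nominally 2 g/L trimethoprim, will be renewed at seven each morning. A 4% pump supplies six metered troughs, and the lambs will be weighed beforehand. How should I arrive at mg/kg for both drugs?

I have two substances sharing a route that begins with hours in concentrated aqueous stock. Nothing obliges them to travel together. The less soluble can be left along the way, changing the proportions at the far end.

Here that is trimethoprim, which can reach troughs at roughly 5% of target while sulfadimethoxine is about right, probably because it precipitates. Scaling from the sulfonamide could overstate its dose more than tenfold. Neither the diluent nor a fresh, even-looking stock rules this out.

So I can't rely on the labelled ratio, and will assay both drugs in the stock and several troughs, just before renewal and about 1, 4, 8 and 12 hours later. For each drug, I'll multiply trough concentration in mg/L by intake in L/kg and sum over the day's intervals. Anything unassayed goes down as "not determined".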